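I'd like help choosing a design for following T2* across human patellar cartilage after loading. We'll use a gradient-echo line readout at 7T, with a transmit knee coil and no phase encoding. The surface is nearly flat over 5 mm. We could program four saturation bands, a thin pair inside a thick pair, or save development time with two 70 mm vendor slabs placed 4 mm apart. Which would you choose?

The options differ in whether the band that covers the bulk also draws the boundary. Spreading a given pulse over more tissue spreads its roll-off too, and a one-dimensional readout can't distinguish the leftovers from the target. With 70 mm slabs, I suspect you would collect signal from where the cartilage curves away. Joint fluid could then enter your superficial points and lengthen their apparent T2*, which you might attribute to the cartilage.

In brain work, vendor slabs can leave a line far broader than prescribed: 7–9 mm from a +4 mm gap on some machines, with overlap needed on others. Squeezing further drains the wanted signal. I would therefore take four bands, which reach about 4 mm in the head. Begin with 15 mm inner bands of time-bandwidth product 19, 3 mm apart, and set the thick pair well back. Check SAR for your coil.

Those widths may not transfer to a knee, so settle it with phase-encoded images and an unsaturated reference. Before programming, step the vendor slabs down from +4 mm, overlapping only while centre signal is usable. Unless they fit within 5 mm with adequate SNR, build the four bands and measure them likewise.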